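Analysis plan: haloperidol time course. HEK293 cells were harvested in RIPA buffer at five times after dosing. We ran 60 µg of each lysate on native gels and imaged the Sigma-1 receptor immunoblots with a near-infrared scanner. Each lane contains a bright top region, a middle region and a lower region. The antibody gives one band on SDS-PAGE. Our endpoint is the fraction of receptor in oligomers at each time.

We will exclude the top region as probably non-specific. In heavily loaded native lanes it can persist without the receptor, despite clean SDS-PAGE, and including it would flatten the time course.

Because this behaviour is documented in only one system, we will run knockout beside wild-type lysate at 25 and 60 µg, accepting only regions absent from the knockout. Fading at 25 µg will count only as supporting evidence. Three hours with 2 µM BD-1047 should shift signal from the lower region (protomers, P) to the middle (oligomers, O). The endpoint will be O/(O+P) within each lane.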